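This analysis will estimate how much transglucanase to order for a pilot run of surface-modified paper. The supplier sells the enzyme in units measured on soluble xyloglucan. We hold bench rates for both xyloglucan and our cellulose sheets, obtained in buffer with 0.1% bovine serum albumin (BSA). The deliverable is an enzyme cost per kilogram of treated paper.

Most analysts would convert units using the existing ratio, risking an oversized order. At 0.1% BSA, fibres probably immobilise enzyme, while about 3% can boost cellulose activity and leave soluble activity almost unchanged. Since the gain is uncertain for this preparation, we will first test both substrates from 0 to 10% BSA. We will assess retention at each level by dividing activity washed out of the sheets by that of matched, unexposed enzyme. Costing will use, and include, the smallest BSA dose giving near-maximal sheet activity.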